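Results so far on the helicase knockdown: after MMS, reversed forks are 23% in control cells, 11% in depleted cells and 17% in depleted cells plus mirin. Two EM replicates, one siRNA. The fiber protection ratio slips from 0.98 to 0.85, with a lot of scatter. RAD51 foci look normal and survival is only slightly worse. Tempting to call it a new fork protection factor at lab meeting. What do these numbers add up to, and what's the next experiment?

They add up to fewer reversed forks, with a hint of MRE11 involvement, which is too little to call it a protection factor. Mirin recovers only half the deficit, and six percentage points across two replicates could be noise. Even a real rise wouldn't prove degradation, because mirin also suppresses detectable gaps behind forks and might steer repriming forks toward reversal.

- The helicase may help forks reverse. This is my slight favorite, given the incomplete rescue and weak fiber effect.
- It may provide modest protection, perhaps as well. Normal RAD51 foci and mild sensitivity don't exclude that.
- The siRNA may be acting off target, which you need to rule out first.

Next, run blinded fibers with a second siRNA and an siRNA-resistant rescue, in three experiments of at least 150 tracts per condition. Use 4 mM HU for five hours alongside your MMS condition, with and without 50 µM mirin, and include siBRCA2 alone and with your knockdown.

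If losing the helicase prevents degradation in BRCA2-depleted cells, it probably promotes reversal. If its loss alone causes shortening that mirin rescues, protection is likelier, and SMARCAL1 co-depletion is the follow-up. If tracts stay intact, check your EM images for gaps behind forks that rise with knockdown and fall with mirin. Save the third EM replicate for the second siRNA.

At lab meeting, I'd say, "Knockdown reduces reversed forks after MMS, and I'm testing whether formation or stability is affected."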